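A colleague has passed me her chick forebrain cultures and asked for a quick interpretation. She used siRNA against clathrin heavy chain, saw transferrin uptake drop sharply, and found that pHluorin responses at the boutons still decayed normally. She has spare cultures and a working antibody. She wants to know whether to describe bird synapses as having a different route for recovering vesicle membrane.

Her transferrin result cannot tell me that the knockdown was sufficient. In mouse neurons, uptake largely fails with a quarter of clathrin remaining, while retrieval can hold until it collapses near an eighth, even when warm. Reports conflict, so I must check chick cells directly. I will build a series reaching at least 90% loss, divide background-subtracted staining by that in untransfected neighbors, and plot uptake and retrieval rate against that fraction. If retrieval stays normal, I will tell her only how much depletion it tolerates.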